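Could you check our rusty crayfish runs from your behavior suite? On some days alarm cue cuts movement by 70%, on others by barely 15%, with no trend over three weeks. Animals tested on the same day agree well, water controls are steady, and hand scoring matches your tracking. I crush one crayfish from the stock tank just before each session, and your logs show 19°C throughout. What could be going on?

My best bet is the donor. With one crayfish crushed per session, everyone tested that day shares one preparation, so differences in donor size, molt stage, condition or thoroughness of crushing become differences between days. That fits the good agreement within days and the steady controls.

The fix is to pool once and freeze, which also saves animals. Chill and kill at least three hard-shelled, intermolt donors, including both sexes. Cut across both claw palms and three abdominal joints, and rinse the cuts with 100 mL of chilled dechlorinated water per donor. Filter, pool and immediately freeze single-day aliquots at −20°C. In northern crayfish this rinse can stay active for about a month, even diluted to one donor per 10 L. Freezing doesn't work in every lab and may not for rusty crayfish, so compare a thawed aliquot against fresh material and water before committing. If freezing weakens it, pool three or four fresh donors each session. Try a tenfold dilution after thawing, at 20 mL per 10 L of tank water. A quick dilution series is also worthwhile, since a borderline dose magnifies small differences between batches.

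Next I'd suspect the time between crushing and delivery, because the cue degrades and setup delays could weaken a whole session. Keep it on ice and use it at a fixed interval, within about three hours of making or thawing it. Less likely is something shared by that day's test animals, especially hunger. Crushed crayfish also smells like food, and hungry animals may keep moving despite the risk, without any change in water controls. Test at a fixed time after feeding.

To separate these, prepare cue from three or four donors individually and test them all on one day, interleaved and at the same cue age, with five or six animals each. If the preparations reproduce your spread, it's the donor or the crushing. If they agree, compare fresh cue with some left out for an hour or two, then compare fed and fasted animals. Any notes on donor size or feeding days may give you a head start.

From now on, record each donor's mass, sex and shell hardness. Your existing runs are still usable with day as a random effect, bearing in mind that each day represents just one cue replicate.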